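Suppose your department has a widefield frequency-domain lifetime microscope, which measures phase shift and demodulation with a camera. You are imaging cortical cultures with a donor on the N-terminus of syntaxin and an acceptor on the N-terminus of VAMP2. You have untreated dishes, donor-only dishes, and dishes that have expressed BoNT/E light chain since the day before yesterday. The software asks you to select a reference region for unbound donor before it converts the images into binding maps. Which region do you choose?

Most people click on a silenced bouton, reasoning that nothing can bind once SNAP-25 is cut. But roughly 15% of the donor there is still bound, so that choice biases the whole map downwards and can make silenced shafts appear negative.

Changing the detector does not change the molecules. Prolonged silence removes the cis complexes that fusion leaves throughout the axon. In boutons, syntaxin and VAMP2 remain neighbours, probably because the active zone promotes binary complexes, although that mechanism is an inference.

Choose the donor-only dish. Then convert phase and modulation into bound fractions with a two-component model, remembering to divide each intensity fraction by its lifetime and renormalise. Compare cells at similar, near-endogenous acceptor levels.

Now subtract adjacent shaft from bouton in the untreated dishes, avoiding shaft with docked vesicles. Your silenced boutons should come out at that difference or several points higher, on shafts close to background. If staining also shows that intact SNAP-25 is gone, those hotspots are what successful silencing looks like.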